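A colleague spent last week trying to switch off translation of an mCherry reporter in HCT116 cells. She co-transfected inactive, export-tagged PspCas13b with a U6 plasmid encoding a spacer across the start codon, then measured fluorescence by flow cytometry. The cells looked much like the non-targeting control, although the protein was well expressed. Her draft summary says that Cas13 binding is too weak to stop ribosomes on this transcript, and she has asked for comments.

That conclusion is premature. U6 guides stay mainly nuclear despite the protein's export tag, leaving little guided Cas13b near ribosomes. She should keep the protein and spacer but produce capped, exported guides from a U1 cassette. In order, it needs the human U1 promoter, a +1 adenosine, the spacer and direct repeat, the native downstream region and the 3′ box. The guide replaces the entire snRNA body, including stem-loop 4 and the Sm site that causes re-import. She should then compare both promoters, each against its own non-targeting control, before judging repression.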